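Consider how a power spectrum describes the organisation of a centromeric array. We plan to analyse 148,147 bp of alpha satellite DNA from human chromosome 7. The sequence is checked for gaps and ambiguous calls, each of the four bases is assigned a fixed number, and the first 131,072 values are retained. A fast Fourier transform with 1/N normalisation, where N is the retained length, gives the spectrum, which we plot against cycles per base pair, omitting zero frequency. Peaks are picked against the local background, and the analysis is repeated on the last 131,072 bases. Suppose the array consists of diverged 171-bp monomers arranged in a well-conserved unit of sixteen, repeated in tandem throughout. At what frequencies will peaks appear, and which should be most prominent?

Fourier analysis suits evenly sampled numerical signals whose repeats stay in phase. A gap-free sequence is evenly sampled, and a conserved tandem unit keeps its phase. Here that unit is 16 × 171 = 2,736 bp, giving about 48 copies in the window and well-resolved lines about 48 bins apart. Sequence shared among monomers contributes to every sixteenth line, while their recurring differences spread power across the whole series. Divergence would have to erase most monomer similarity to remove that contrast.

Unlike a smooth physical oscillation, however, coded DNA jumps from base to base and has no natural amplitude. Its harmonics need not weaken with increasing frequency. Their heights depend on the monomer sequence and the chosen numbers, although their allowed positions do not.

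The transform also treats the window as periodic, and 131,072/171 is about 766.5. For a period of exactly 171 bp, odd monomer harmonics fall nearly between bins, and the lowest retain only about 40% of their ideal peak height. This can reorder peaks but should not conceal them, and summing adjacent bins largely corrects it.

Peaks should therefore appear at multiples of about 0.000365 cycles per bp (1/2,736). The most prominent should generally be every sixteenth, at multiples of 1/171: about 0.00585, 0.0117, 0.0175 and so on, with fifteen weaker lines between them. The tallest may well be a higher monomer harmonic. The last 131,072 bases should give essentially the same pattern, as the windows largely overlap.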